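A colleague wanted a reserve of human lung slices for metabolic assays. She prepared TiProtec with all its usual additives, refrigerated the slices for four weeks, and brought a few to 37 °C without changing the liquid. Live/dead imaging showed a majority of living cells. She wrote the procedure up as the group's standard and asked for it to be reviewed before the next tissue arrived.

Most people would reach for that stain first, but intact membranes can conceal failing metabolism. With this storage time and warming procedure, the iron chelators deferoxamine and LK 614 can lower lung slice activity around fivefold without altering the live count. She should omit both. Because the evidence is narrow, she should also split each donor's punches between the two recipes, store them for the full four weeks, rewarm them, and compare Alamar Blue signals against fresh baselines. That result should set the standard, with about half of fresh activity a realistic target.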